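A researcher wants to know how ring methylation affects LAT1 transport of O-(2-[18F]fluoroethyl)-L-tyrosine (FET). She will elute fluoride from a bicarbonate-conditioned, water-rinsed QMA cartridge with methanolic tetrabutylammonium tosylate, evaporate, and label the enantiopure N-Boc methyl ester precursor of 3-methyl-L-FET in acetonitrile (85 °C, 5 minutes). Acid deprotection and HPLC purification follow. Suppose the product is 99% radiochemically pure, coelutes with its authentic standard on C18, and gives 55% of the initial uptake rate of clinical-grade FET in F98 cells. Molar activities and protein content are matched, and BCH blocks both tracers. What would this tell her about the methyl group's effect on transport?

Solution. To assign the lower uptake to methylation, the methyl group must be the only relevant difference between the tracers. Matched molar activity and protein remove unequal carrier competition and cell quantity, while initial rates limit the influence of efflux. BCH blockade supports system L transport for both, and although it does not single out LAT1, that is a reasonable assignment in F98 cells. Surviving methyl ester is also unlikely, because it would separate from the authentic amino acid on C18.

The remaining question is whether the stereocentre survives the synthesis. The precursor starts enantiopure, and tosylate elution sounds essentially neutral. However, rinsing the cartridge with water leaves bicarbonate bound to its exchange sites, and tosylate can displace this along with the fluoride. Evaporation then concentrates that base, which becomes much more aggressive in dry acetonitrile at 85 °C. An N-Boc amino acid methyl ester can lose its alpha proton under such conditions and reprotonate from either face. Five minutes limits the exposure but does not guarantee retention of configuration.

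None of the stated checks would detect this. The enantiomers coelute on ordinary C18, so a racemate could appear 99% radiochemically pure and match the standard perfectly. Clinical-grade FET, by contrast, is controlled for enantiomeric purity. Because D-FET is taken up much less readily than L-FET, the size of the possible error matters. If the methyl group had no effect and the D form entered at a tenth of the L rate, a racemate would give 0.5 + 0.05, or 55%. BCH could still block that uptake. A pure L product with a real 45% penalty would look the same.

The result therefore shows that this preparation enters more slowly, but does not yet establish any effect of methylation. Racemisation is a credible risk rather than a demonstrated fault. She should run the final product on chiral radio-HPLC, using a method shown to resolve both enantiomers, and credit the reduction to the methyl group only if it is essentially all L.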